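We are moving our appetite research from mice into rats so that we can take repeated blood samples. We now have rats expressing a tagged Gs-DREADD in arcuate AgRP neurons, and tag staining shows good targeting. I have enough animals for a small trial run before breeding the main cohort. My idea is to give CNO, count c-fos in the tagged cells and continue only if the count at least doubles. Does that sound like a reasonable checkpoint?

That checkpoint could make you abandon a working receptor. In mouse AgRP neurons, Gs can increase phosphorylated CREB (pCREB) and stimulate eating for days with no detectable gain in c-fos. It is Gq that induces c-fos there, without an evident pCREB increase. The evidence is limited even in mice, so your trial run should test both markers.

Give freely fed rats CNO or saline early in the light phase. The mouse conditions, 1 mg/kg intraperitoneally with perfusion two hours later, are a starting point. Include reporter-only rats given CNO, fasted rats to check pCREB staining and, if available, Gq-DREADD tissue to check c-fos staining.

For each rat, divide the number of tagged cells containing pCREB by the total number of tagged cells and multiply by 100. Base your decision on this score, keeping c-fos secondary. With a treatment difference Δ and a between-rat standard deviation σ, breed about 16(σ/Δ)² + 1 rats per group for 80% power at a two-sided 5% level. As an independent check, weigh food for 72 hours in separate animals.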